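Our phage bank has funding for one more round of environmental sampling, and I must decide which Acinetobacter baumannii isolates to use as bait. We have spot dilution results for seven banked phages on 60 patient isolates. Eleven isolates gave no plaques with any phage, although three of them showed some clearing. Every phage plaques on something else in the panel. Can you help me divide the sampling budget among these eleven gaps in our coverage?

Spend a week confirming the gaps before allocating the money. Your bank may already contain phages that reproduce on these isolates in broth, which spot tests can miss.

Put all 77 pairings into triplicate 6 ml LB cultures, using a 1:100 bacterial inoculum and approximately 10^4 PFU/ml. Incubate with shaking at 37°C, subculture 1:100 after days one and two, and finish on day three. Assay each day's cell-free sample on another panel isolate where that phage plaques well. Include cultures lacking phage, lacking bacteria, and containing an established host. Do not substitute optical density, which can stay normal during replication.

Only about 1 PFU/ml of the inoculum can remain by the end, so sustained, readily countable titres with sound controls identify a host. Retest late or isolated positives from the banked stock.

Give first priority to isolates on which all seven phages disappear. For the others, compare growth with and without phage at a multiplicity of infection of 1, before clumping begins. Isolates that support replication but are not suppressed come next, since they may still lack a therapeutically useful phage.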